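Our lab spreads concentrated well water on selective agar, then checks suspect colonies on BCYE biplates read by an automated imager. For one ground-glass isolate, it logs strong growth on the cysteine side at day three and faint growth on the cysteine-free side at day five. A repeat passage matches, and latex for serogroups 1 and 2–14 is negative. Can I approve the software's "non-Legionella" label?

Best answer: Rejecting anything that grows on both halves is standard, but it misses L. pneumophila strains that grow faintly without cysteine through repeated passages. Those strains can escape latex too, so your negative agglutination does not secure the label.

Override it to presumptive L. pneumophila. Test the colony by mip qPCR, or by MALDI-MS in duplicate with at least one score above 2.00. If either identifies L. pneumophila, confirm it and report the biplate result alongside. How often such strains occur is unknown, so let the identification decide.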